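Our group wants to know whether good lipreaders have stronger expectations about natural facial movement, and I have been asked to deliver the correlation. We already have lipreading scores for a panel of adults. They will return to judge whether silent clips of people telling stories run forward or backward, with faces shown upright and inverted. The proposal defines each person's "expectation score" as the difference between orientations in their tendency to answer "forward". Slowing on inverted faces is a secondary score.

The correlation is only interpretable if those scores mean what we say they mean. If I mix orientations from trial to trial, people may associate upright with "forward", and switching may slow them most on inverted faces. I might then correlate lipreading with distractibility. The most important decision is therefore to keep the orientations apart.

1. I will run one upright block and one inverted block, changing at a break, and randomly give half the panel each order.

2. Within blocks, I will shuffle equal numbers of forward and backward clips.

3. I will use identical footage in both orientations and mark blinks. Blinks make direction easier to see, and clips without them attract "forward" answers.

4. I will collect responses after each clip ends, so viewing time is equal.

5. For each person and orientation, H will be the proportion of forward clips called "forward", and F the proportion of backward clips called "forward". Using the inverse cumulative normal z, I will calculate d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2. Negative c means a "forward" preference. I will log-transform reaction times.

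6. I will compare criteria across orientations and against zero, since an overall preference may persist. I will also check whether orientation effects vary with block order.

7. Only then will I form the difference scores, check their reliability, and relate them to lipreading, allowing for order.

I should warn the group that the average criterion and speed differences may be near zero under this design, although upright sensitivity should remain higher by roughly half a d′ unit. Any mixed-order pilot data can support a sensitivity claim, but their other differences need a caveat and a blocked control.

The proposed mechanisms are unproven, and their effect on individual differences is unknown. I could check the design's contribution by randomly assigning extra volunteers to mixed or blocked sessions with equal trial counts and testing the design-by-orientation interaction.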